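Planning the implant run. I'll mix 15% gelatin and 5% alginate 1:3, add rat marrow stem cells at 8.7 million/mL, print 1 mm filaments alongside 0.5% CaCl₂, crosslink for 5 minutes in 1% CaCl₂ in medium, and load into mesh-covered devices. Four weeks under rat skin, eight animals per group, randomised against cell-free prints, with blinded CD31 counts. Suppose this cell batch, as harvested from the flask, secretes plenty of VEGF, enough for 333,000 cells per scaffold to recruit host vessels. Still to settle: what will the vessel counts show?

Let's start with what we are implanting. The mixture is 3.75% gelatin and 3.75% alginate, and 333,000 cells occupy about 38 µL. We are given that they make enough VEGF at harvest, so we need to know whether they survive and keep delivering it.

First we have the calcium bath. A 1% solution is roughly 70–90 mM, depending on the hydrate, and adds around 200 mOsm to the medium. Prolonged exposure would be harmful, but we have five minutes, with alginate binding some of the incoming calcium. We expect temporary shrinkage and perhaps modest cell loss. To erase the effect, this ordinary crosslinking step would have to disable a large share of the cells, which is unlikely.

Next we have oxygen. The centre of each filament is 0.5 mm from its surface. If we assume roughly 100 femtomoles consumed per cell per hour, the drop from surface to centre is about 5–10 mmHg, against a few tens in subcutaneous tissue. The device and filament crossings add diffusion distance, so some cores may become hypoxic. However, marrow stromal cells tolerate moderate hypoxia and generally respond by making more VEGF.

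Finally, we should ask whether leaving the flask for a gel shuts down that supply. The cells will be rounder, and some gelatin will leach out at body temperature, but these cells continue secreting in alginate. The gel slows VEGF release without sealing it in, and the mesh lets it out. They also needn't all survive four weeks to start vessel growth.

We should therefore expect higher CD31-positive vessel counts with the cell-laden prints than with the cell-free ones. Controls will have some vessels from wound healing and the foreign-body response, and the extra vessels should lie mainly around the mesh and between filaments, with few inside intact alginate.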